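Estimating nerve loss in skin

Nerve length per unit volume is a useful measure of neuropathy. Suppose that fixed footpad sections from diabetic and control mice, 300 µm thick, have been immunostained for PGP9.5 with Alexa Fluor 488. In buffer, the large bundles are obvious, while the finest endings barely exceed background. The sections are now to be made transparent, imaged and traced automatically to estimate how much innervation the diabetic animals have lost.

Tracing misses endings that become too faint, so choose the mountant for brightness. Iohexol (Histodenz) and related iodinated contrast agents dim xanthene dyes such as Alexa Fluor 488, increasingly so with concentration. Standard RIMS, at 80-88% w/v iohexol, is therefore a poor choice here.

Use less iohexol and recover the refractive index with other solutes. Equilibrate and mount both groups identically in OPTIClear, which contains 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, at pH 7-8. Some dimming remains, so confirm that fine endings are still visible before tracing.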